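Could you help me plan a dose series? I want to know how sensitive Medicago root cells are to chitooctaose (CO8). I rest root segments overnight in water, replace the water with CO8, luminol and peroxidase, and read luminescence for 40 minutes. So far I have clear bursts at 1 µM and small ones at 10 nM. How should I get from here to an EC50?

Medicago roots can destroy about half of the applied CO8 within 10 minutes. Their chitinases cut it into weaker elicitors, so simply adding more doses to your current assay can understate sensitivity. Changing the water is not enough, because living tissue keeps secreting enzymes.

After the overnight rest, give the segments 30 minutes in 1 mM acetazolamide, a chitinase inhibitor. Then add your CO8 and detection mix, again containing 1 mM acetazolamide. That second addition matters most, since the loss happens during exposure. Expect slower breakdown and a stronger burst. Calcium responses also become faster and more sensitive.

Cover roughly 0.1 nM to 10 µM, with a parallel series lacking inhibitor. Match pH and DMSO, aiming for 0.1%, and read immediately. Subtract each series' own CO8-free blank, fit Hill curves with separate maxima, and report both EC50 values.

The inhibited value should better reflect the cells, although protection is incomplete and the size of any shift is not established. Check for unrelated inhibitor effects using flg22 and tissue-free peroxide wells.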